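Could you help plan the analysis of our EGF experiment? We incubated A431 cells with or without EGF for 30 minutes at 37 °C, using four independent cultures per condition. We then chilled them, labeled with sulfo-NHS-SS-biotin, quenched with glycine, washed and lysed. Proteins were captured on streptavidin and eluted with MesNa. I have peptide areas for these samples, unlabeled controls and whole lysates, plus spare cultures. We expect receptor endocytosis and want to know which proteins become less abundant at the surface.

An ordinary comparison of treated and untreated samples will answer this.

This reagent causes trouble when cells are labeled, warmed and stripped, and all remaining biotin is assumed to be inside. Label that survives outside then passes for uptake, which calls for a never-warmed, stripped control and sometimes masking with free streptavidin. Residuals differ between labs and support for masking is limited, so anyone using that design should check both in their own cells.

You labeled after the warm incubation, however. Surface biotin is your intended signal, and MesNa served only to release proteins from beads. There is no stripping residual to correct, and masking would erase what you want to measure.

1. Confirm that labeling stayed outside. Abundant cytosolic proteins should show little enrichment, and spare cultures handled the same way should exclude a viability dye.
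2. Filter identifications at a 1% false discovery rate. Keep proteins clearly enriched over the unlabeled controls in at least one condition.
3. Combine unique peptide areas into protein abundances and take base-2 logarithms.
4. Normalize using the bulk of annotated surface proteins, after checking that most are stable and that replicates agree.
5. For each protein, subtract the mean untreated log abundance from the mean EGF log abundance. A value of −1 means that half as much was labeled at the surface.
6. Apply a moderated t-test, pairing cultures if they were prepared in pairs, and adjust for multiple testing. Inspect proteins that vanish after EGF separately rather than entering zeros.
7. Compare the hits with the whole lysates. Surface loss with a steady total suggests redistribution, whereas loss from both suggests degradation or shedding.
8. Confirm the main hits by antibody staining of cold, unpermeabilized cells.

Report the results as net changes in surface abundance, since endocytosis, recycling and new delivery all contribute to them.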